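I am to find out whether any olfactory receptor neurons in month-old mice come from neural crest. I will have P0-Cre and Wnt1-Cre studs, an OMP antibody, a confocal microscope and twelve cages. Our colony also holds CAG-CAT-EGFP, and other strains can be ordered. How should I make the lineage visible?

Confusing neurons with tightly packed supporting cells is the familiar hazard, but confocal imaging of OMP handles that.

The convenient design would funnel two tests through one step, and they would then share its failures. Antibodies from different suppliers can endorse the same false band, probably by recognising overlapping regions. My overlap would be the house reporter, and I could mistake its silence for two refutations of crest ancestry.

CAG-CAT-EGFP can miss these neurons under both drivers despite labelled neighbours, whereas P0-Cre with ROSA26-lacZ reveals a subset. Reports conflict, so I must check here. I will order ROSA26-lacZ for scoring neurons, keep EGFP for comparison, and immunostain both. A negative will count only once that reporter is shown to recombine at my drivers' stage and, with germline Cre, to label virtually every OMP-positive cell at one month.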